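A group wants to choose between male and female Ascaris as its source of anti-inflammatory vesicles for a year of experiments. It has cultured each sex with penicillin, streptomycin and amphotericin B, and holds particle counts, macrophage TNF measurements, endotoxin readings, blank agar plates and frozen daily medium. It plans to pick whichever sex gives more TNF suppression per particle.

Start from the quantity being ranked:

Apparent potency = TNF suppression ÷ particles added.

The denominator includes everything countable that purifies with vesicles. Gut worms can bring mycoplasma, which can outlast washing and those three drugs, cross a 0.22 µm filter and enter that fraction. The numerator is vulnerable too, because mycoplasma stimulates macrophages through TLR2. Unequal contamination could therefore reverse the ranking.

The existing checks cannot exclude this, since mycoplasma generally fails to grow on routine agar and has no lipopolysaccharide. Nor is there a known correction factor. It follows that the comparison needs clean cultures.

1. Test the frozen medium by mycoplasma PCR, treating its status as unknown until then.
2. For new cultures, add ciprofloxacin to the existing drugs, at 10 µg/mL in washes and 5 µg/mL at every daily medium change.
3. Assay each day's harvest for mycoplasma, plate it, and calculate potency only from harvests passing both checks.

Ciprofloxacin's effects on vesicles are not established, so compare treated and untreated worms of each sex before committing to a source.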